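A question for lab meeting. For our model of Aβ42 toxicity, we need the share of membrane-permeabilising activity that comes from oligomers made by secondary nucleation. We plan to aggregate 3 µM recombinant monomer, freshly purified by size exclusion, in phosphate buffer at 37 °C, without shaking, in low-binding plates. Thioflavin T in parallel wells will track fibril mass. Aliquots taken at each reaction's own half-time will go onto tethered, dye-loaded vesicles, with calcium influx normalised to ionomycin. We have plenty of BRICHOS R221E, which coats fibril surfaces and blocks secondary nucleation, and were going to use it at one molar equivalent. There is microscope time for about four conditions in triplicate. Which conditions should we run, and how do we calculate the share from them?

At each reaction's own half-time, fibril mass and remaining monomer should be roughly matched, so comparing reactions with and without BRICHOS is a sensible start. Fresh monomer and quiescent conditions limit stray seeds and fragmentation, and keeping thioflavin T in parallel wells keeps it off the vesicles.

The vesicles, however, report calcium entry from whatever the aliquot contains, and the inhibited aliquot also contains BRICHOS. At one equivalent, much of it will probably be free. It could bind existing oligomers, cover damaging fibril surfaces or protect the bilayer, each lowering influx without changing how oligomers were made. It could also cause some leakage itself. Ionomycin normalisation corrects for dye loading, but for none of these effects.

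A BRICHOS-only blank would reveal leakage but miss protection, since there would be nothing to protect against. The useful comparator is an uninhibited half-time aliquot given BRICHOS just before measurement. Its oligomers have already formed, while the vesicles see the same total chaperone. The delay must be short and fixed, because oligomers can decay once their production stops.

Incomplete inhibition, and the longer time available for primary oligomers to form, would both tend to understate the share. These limit precision without undermining the comparison.

I would run four conditions in triplicate: Aβ42 alone, Aβ42 with BRICHOS from the start, Aβ42 with BRICHOS added at sampling, and fresh monomer with BRICHOS as the baseline. The share is late-addition influx minus from-the-start influx, divided by late-addition influx minus baseline. I would use one dilution at which influx stays well below saturation, and check late addition against Aβ42 alone. If they agree, the share applies to the untreated reaction, whereas a substantial drop means it describes only the activity that BRICHOS leaves unmasked. I am fairly confident this separates production from interference, but the number remains an approximate share at half-time.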